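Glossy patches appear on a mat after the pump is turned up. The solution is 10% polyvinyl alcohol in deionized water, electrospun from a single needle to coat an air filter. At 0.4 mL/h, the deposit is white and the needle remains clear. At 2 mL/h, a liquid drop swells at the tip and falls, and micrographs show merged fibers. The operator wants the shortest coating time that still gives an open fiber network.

Fibers remain separate only if the jet solidifies before it lands, so the meaning of a poor run depends on how the solution dries. Ethyl cellulose in aqueous ethanol can clog at low feeds, worsen near 10 mL/h, and then spin steadily at 100–150 mL/h. There, fast flow probably outruns tip drying, and ethanol loss may precipitate the polymer early.

Here the polymer is dissolved in water alone. There is no volatile cosolvent whose departure would leave it in a nonsolvent, and the needle has no dried plug to overcome. The patches mean that liquid is arriving faster than it can be drawn and dried. Lower the feed in the usual way.

1. Stop the pump, switch off the high voltage, and discharge the apparatus. Wipe the needle and replace the wet substrate.
2. Check the collector's ground connection, and record temperature and humidity.
3. Restart at 0.4 mL/h with the original voltage and gap. Confirm that the cone is steady and the deposit is dry.
4. Raise the feed by 0.1 mL/h at a time. Let the jet settle, then collect for ten minutes on a fresh piece of substrate.
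5. End the series when dripping or gloss persists. There is no reason to expect recovery at much higher rates.
6. Inspect the last few samples by electron microscopy, since fibers can fuse before the mat looks wet.
7. Select a rate slightly below the fastest one that leaves separate fibers, and confirm it over a complete coating run.
8. Dry and weigh a timed deposit. Divide the required coating mass by the mass collected per hour to obtain the coating time.

If that time is too long, try drier air or a modestly longer gap with the voltage readjusted, and repeat the series. For a large increase in output, add needles while keeping each at a low feed.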